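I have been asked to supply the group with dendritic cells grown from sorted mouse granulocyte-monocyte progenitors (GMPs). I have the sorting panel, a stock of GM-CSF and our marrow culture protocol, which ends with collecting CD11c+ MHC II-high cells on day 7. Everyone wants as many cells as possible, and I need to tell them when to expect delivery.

The starting progenitor decides my date. Day 7 suits monocyte-dendritic cell progenitors, whose dendritic cells peak by then. Those from GMPs peak after the second week, so stretching the protocol to day 9 would still miss most of them. I will set up a three-week culture, keep feeding it GM-CSF and promise delivery around days 16–21, expecting mainly CD32b-positive dendritic cells. This timing rests on one laboratory's work, so I will count dendritic cells in spare wells on days 7, 14, 17 and 21 before fixing the date.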